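A calculated shift of about +10 ppm can make a ring in an excited hydrocarbon look antiaromatic, although a fuller calculation puts it near zero. The first method's spin diagnostics give no warning, and nobody has established why it errs.

My other reading concerned vaccines. Antibody potency can differ severalfold between rabbit cohorts immunized identically, again without a known cause, and careful side-by-side assays leave that gap intact. In each case, checks inside one method or cohort lend a conclusion more authority than it has earned.

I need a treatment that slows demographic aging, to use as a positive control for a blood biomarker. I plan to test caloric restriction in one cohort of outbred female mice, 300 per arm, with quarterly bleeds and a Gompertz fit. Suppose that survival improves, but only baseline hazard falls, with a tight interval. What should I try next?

I would be tempted to switch treatments. But my cohort stands where the single calculation or rabbit batch stood, and its interval leaves out what another cohort might do. I could discard a useful control, or accept its replacement on equally weak grounds. Switching methods helps the chemist, but refitting would leave me with the same deaths.

Restriction's benefit can divide very differently between slope and baseline across cohorts, even with a highly significant split and an unchanged hazard ratio. So I should next repeat restriction in an independent cohort, fit it separately, and compare both parameter changes. I will classify it only if they agree in direction and size. If they disagree, it remains simply a treatment that extends survival.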